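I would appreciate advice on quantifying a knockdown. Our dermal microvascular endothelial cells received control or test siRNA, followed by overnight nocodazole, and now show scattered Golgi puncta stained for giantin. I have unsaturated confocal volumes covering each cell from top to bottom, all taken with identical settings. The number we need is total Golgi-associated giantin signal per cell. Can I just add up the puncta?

Yes. Subtract background, sum the integrated intensities within each cell, and compare conditions across independent cultures.

Trouble arises when you want amounts per mini-stack. Perhaps half the puncta in such cells are paired stacks, which raises per-punctum averages about 1.5-fold and calls for counting stacks by length. Evidence for that is mixed, so check for pairs at higher resolution if you ever need that quantity.

You asked for a whole-cell total. Two stacks contribute the same signal whether they are outlined together or separately, so your sum needs no adjustment.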